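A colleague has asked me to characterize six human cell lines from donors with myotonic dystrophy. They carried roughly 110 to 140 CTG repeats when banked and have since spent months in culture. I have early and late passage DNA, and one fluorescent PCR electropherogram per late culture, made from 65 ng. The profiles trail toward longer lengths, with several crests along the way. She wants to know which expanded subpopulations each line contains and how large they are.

These profiles arise when some of the input molecules get copied in the first cycles and their descendants, blurred by slippage, are separated by size. My 65 ng represents about 10,000 cells, but mass does not tell me how many long alleles were copied. If only a few were, a crest could reflect a lucky molecule and be somewhere else next time.

So the main thing I need is independent amplifications of every line. Peak positions and heights can vary between PCRs of long mouse repeats at similar input. That evidence is narrow and the mechanism is unsettled, so I should measure the variation in these cells.

I will start with about eight reactions each on three representative cultures. Repeated injections of one product will show instrument noise, though they cannot count as replicates. Then all six lines get at least three to five PCRs, each run separately. I can adjust that provisional number with n = (s/d)². If the pilot standard deviation s were 1.5 repeats and I wanted a standard error d of 0.5, I would need nine.

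Early passage DNA will supply starting length and baseline width, provided its peak is narrow. I must fit envelopes, since even one molecule gives several stutter teeth. After dividing each trace by its total area across the long allele, I will add Gaussians until about 98% is explained, then match them between reactions within a window much narrower than their spacing.

Her table will show means and standard deviations for position, height and area, alongside the number of reactions containing each peak. I will flag crests that are sporadic or average away.

Finally, I will see whether peaks stay put at about 200 ng, and use known mixtures of two lengths to gauge underrepresentation of longer alleles. If little holds up, she gets each line's averaged distribution and expanded fraction.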